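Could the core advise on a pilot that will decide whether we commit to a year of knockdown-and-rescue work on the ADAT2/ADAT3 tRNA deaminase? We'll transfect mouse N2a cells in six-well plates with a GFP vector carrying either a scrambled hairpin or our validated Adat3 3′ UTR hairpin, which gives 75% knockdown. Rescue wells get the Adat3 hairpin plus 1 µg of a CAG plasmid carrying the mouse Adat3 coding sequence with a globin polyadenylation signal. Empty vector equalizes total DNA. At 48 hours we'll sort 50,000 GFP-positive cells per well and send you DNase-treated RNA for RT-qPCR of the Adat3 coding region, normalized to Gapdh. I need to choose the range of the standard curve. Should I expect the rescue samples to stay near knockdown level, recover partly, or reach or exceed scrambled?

A coding-region assay counts endogenous and plasmid-derived Adat3 transcripts alike, so the rescue value will be the remaining endogenous message, about a quarter of scrambled, plus whatever the plasmid contributes. The range depends on whether anything holds that second contribution down.

The hairpin should not, because it targets the 3′ UTR and the construct carries the coding sequence with a globin polyadenylation signal. Poor delivery is also unlikely, since plasmids transfected together largely enter the same cells and sorting for GFP enriches for those that took up plenty of DNA. Promoter competition might trim expression, but CAG is very active in N2a cells and 48 hours is around the usual peak. Excess ADAT3 protein might be unstable without matching ADAT2, but that would limit functional rescue without reducing the RNA being measured. There is no particular reason to expect Gapdh to shift enough to alter the picture.

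That leaves many copies of a strong promoter set against an endogenous gene for a tRNA-modifying enzyme, a class that is typically modestly expressed. The plasmid only needs to supply three quarters of the normal message to match scrambled, and it should supply far more.

Residual plasmid could give the same signal, however, because it contains the amplicon and DNase digestion is not always complete. That would inflate an already high value, so it does not change the direction of the forecast, but it could distort the size. Even a clean, high result would show transgene expression and would not establish restored tRNA editing, which matters for the year-long commitment.

The rescue samples should be expected to exceed scrambled, with high confidence. Tens to hundreds of times scrambled is plausible, although that magnitude is an estimate from typical CAG expression and is much less certain. The standard curve should run in tenfold steps from about 0.01 to 1,000 times the scrambled level, using a template concentrated enough to reach the top, such as linearized rescue plasmid. The rescue RNA should also be run without reverse transcriptase to show how much of its signal comes from DNA.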